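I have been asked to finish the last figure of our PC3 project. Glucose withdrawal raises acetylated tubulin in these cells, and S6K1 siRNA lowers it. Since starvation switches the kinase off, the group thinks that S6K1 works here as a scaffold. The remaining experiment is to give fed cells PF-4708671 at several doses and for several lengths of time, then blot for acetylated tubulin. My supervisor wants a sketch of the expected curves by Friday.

Most people would sketch flat lines, since the scaffold is still there. But I need to compare abundance, activity, phosphorylation and location. Starvation leaves S6K1 inactive and dephosphorylated at Thr389. This drug leaves it inactive and hyperphosphorylated, which reportedly favors the nucleus. If dephosphorylated, cytoplasmic S6K1 supports acetylation, the drug drains the useful pool. I will therefore draw acetylation falling with dose and time, in the same direction as the siRNA, and leave the size open.

I will run doses at three hours and times at 10 µM, with matched DMSO and a separate starved dish. Each lysate gets probed for phospho-Thr389, phospho-S6, acetylated tubulin and all three total proteins. Fold change is acetylated over total α-tubulin, divided by the same ratio in DMSO. Falling phospho-S6 will tell me that the drug worked, even as Thr389 climbs.

The evidence is narrow, and relocation is an inference. A decline could also mean that catalysis matters or that another target is involved, so I will propose kinase-dead rescue and drug treatment of depleted cells.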